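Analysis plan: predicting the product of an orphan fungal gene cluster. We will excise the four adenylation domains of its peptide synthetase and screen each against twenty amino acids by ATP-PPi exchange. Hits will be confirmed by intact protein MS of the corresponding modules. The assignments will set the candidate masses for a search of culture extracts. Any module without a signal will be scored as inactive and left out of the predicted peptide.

Dropping a silent module risks making every candidate mass wrong, because a functional domain can give no exchange signal. We will rescreen such domains by hydroxylamine trapping, which needs only forward adenylation: incubate with substrate, Mg-ATP and 150 mM hydroxylamine for 16 h at 30 °C, add acidic ferric chloride, and read at 540 nm against blanks. MS will use both two equivalents and excess of amino acid and ATP, since one fungal glycine-activating module attaches several residues with excess, hiding the single-residue shift. Modules assigned by trapping and MS will stay in the predicted peptide.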